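A marker is called specific after a finite search, and unsearched settings may hold other bearers. Pinkness identifies infected root nodules, for example, until chickpeas receive the hormone cytokinin and produce uninfected structures coloured by an unknown pigment.

Smooth muscle actin likewise identifies activated fibroblasts in damaged mammalian hearts. In cut zebrafish hearts whose regeneration is chemically blocked, the extra positive cells lack a fibroblast reporter. Each sign gathers unrelated objects under one name.

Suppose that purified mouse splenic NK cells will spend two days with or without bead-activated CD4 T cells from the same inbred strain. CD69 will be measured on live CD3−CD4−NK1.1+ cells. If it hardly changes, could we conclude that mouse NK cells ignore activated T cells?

That inference trusts CD3 as the others trust colour or actin. In human co-cultures, about 6–40% of NK cells can acquire CD3, and many become CD4-dim, so negative gating probably removes those that made contact. In mice this is a suspicion, but it would make responsive cells seem indifferent.

Settle it by labelling purity-checked NK cells before mixing. Start with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash, reducing the dose if viability suffers. Harvest with EDTA and identify NK cells as live dye-positive singlets. Measure what fraction the CD3−CD4− gate would reject, compare CD69 in rejected and retained cells, and base the conclusion on the whole labelled population.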